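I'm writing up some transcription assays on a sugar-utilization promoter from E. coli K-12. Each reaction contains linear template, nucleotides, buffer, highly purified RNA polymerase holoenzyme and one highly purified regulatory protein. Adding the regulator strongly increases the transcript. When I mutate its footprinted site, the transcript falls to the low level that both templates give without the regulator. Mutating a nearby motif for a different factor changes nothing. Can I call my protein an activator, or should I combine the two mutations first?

Call it an activator in this system, and skip the combined mutant. That construct matters when a repressor is present alongside your protein, as it may be in cells or extracts, because an essential site could then be blocking repression. Your reactions contain only polymerase and one regulator, so there is no repressor to block. The protein raises transcription above the basal level, and that increase requires its site. Report fold stimulation for each template as transcript with regulator divided by transcript without it, with the variation among replicates.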